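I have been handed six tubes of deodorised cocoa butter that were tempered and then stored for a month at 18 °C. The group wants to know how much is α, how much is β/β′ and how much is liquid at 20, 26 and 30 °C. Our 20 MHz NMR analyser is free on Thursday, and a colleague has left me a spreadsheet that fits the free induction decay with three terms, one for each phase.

That spreadsheet could invent α, perhaps a fifth of the signal, because its Gaussian can collect whatever β/β′ signal one sinc misses. At 30 °C it might even reverse which form dominates.

So I will acquire 100 µs of FID plus CPMG echoes through the liquid decay, and solve for amplitudes alone by non-negative least squares. I will allow α only 20 Gaussians, exp[−½(t/T)²], evenly spaced over 11–13 µs. For β/β′ I need 40 terms exp[−½(Bt)²]·sin(At)/(At), with A evenly spaced over 0.145–0.190 rad/µs, plus exponentials spanning 17–45 µs. Further exponentials will cover semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s), with 100 log-spaced time constants in each of the three ranges. I will tune B on my best-tempered tube, expecting 0.060–0.067 µs⁻¹, and freeze it.

Each class's share of the summed amplitudes gives my answer, with semisolid shown separately. This approach has had little validation, so I will call the numbers semi-quantitative, compare replicates and get diffraction on two tubes before believing a few percent of α.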